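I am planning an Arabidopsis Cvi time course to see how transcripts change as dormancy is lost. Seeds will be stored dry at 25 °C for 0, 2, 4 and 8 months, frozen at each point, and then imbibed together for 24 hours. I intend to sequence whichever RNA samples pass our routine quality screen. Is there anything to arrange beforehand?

Find out early whether that screen would remove your late time points. In one red rice at least, seeds afterripened dry for 16 weeks at 30 °C germinate fully, yet once imbibed they score about two RNA Integrity Number (RIN) units below dormant seeds. That is a reason to check Cvi.

Ask the facility whether it will take values near 6. Before the main extraction, pilot your youngest and oldest lots together after the 24-hour imbibition, saving powder and scoring germination. If the older lot has lower RIN, re-extract both by a different method suited to seeds rich in oil and mucilage. With no gap, keep your screen. If the new method removes the gap, keep the screen and use that method throughout.

If only the older seeds remain around 6–7, retain them. Sequence the whole series with one kit and input amount, compare detected transcripts, top transcripts and clustering, and inspect coverage of key genes. Publish all four time points, reporting RIN as confounded with storage time and dormancy.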